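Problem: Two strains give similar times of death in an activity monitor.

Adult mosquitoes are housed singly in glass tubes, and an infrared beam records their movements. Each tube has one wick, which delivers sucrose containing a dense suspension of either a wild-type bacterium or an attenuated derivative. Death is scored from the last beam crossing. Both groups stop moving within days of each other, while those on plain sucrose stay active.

Check whether the insects have any clean drink. With one contaminated wick, water restriction adds to infection, and the sucrose controls cannot reveal it. An attenuated strain's hosts may lose many more days this way, pulling the curves together.

Repeat the run with a separate sterile water wick in half the tubes of every treatment, keeping it wet and away from the sugar. Leave the other half as before. Subtract the no-water median lifespan from the with-water median for each treatment, since the effect's size in tubes is uncertain. Report both, and judge attenuation chiefly from the watered tubes.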